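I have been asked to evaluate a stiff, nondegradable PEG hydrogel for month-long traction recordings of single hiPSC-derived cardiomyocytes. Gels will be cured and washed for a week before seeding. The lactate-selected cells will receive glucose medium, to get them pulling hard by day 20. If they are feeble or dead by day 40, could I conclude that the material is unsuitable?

Leftover photoinitiator would be most people's suspect, but a week of washing should deal with that. What bothers me is that an endurance test includes a condition chosen for quick results. Its benefit could turn into a handicap, and whatever is officially being tested would take the blame.

I could be condemning PEG for the effects of my feeding. On polyacrylamide, glucose can give larger, stronger cells initially, then earlier weakness and death, with stiff gels worst. Evidence from different labs is mixed, and I can only suspect the same on PEG.

The useful fact is that lactate selection medium can maintain these cells on gels through day 40, with no glucose break. I will keep half in glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate, feeding every other day. Both media will also go on polyacrylamide of matching stiffness. If the medium is responsible, lactate should improve late force and survival on both materials.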